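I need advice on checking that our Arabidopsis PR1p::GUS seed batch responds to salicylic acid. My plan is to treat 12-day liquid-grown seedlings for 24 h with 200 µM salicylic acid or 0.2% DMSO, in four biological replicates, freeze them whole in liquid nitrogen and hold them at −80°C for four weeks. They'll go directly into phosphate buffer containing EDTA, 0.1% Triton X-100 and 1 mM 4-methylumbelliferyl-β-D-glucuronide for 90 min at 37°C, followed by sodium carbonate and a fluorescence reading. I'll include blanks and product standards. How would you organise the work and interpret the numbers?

I'll follow the signal from the promoter onwards. Salicylic acid switches on PR1p, and GUS accumulates over 24 hours. The protein stays inside the cells, so draining and blotting the seedlings leaves only medium behind.

Could I lose it in the freezer? GUS is a robust enzyme, and snap freezing followed by four weeks at −80°C is routine. To hide an induction that I would roughly expect to be tenfold or more, storage would have to destroy most of the activity or act selectively on treated seedlings. Neither is likely. Freezing does rupture membranes, but that helps substrate get in, and any enzyme leaking out stays in the assay if seedlings enter the buffer still frozen. Absolute activity may differ from fresh tissue, but both groups share that change.

Next, the enzyme makes 4-methylumbelliferone, or 4-MU. Some could remain in the tissue or be shaded by it, but permeabilised seedlings occupy little of the volume, and carbonate favours release of the fluorescent anion. I would expect a modest loss in both groups. Strong induction could also exhaust the substrate or saturate the reader, although that would understate a response without erasing it. A 150 µL reaction holds 150 nmol of substrate, so I would shorten the incubation if product exceeded roughly 15 to 30 nmol.

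I would go ahead as planned, using four separate cultures per treatment, similarly sized seedlings and matched DMSO. I would freeze them in their assay vessels, add buffer without prior thawing, and time the carbonate additions equally. After subtracting blanks, I would use standards in the same stopped buffer to calculate 4-MU per minute per seedling or per milligram. A consistent rise of severalfold or more shows that the batch responds. If DMSO readings sit near the blank, I would report the absolute activities, because the fold change will be unstable.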